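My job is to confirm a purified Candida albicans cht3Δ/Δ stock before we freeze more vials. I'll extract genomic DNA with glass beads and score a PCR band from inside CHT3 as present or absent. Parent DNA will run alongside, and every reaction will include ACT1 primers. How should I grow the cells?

A failed reaction could mimic a deletion, but the ACT1 band will expose that.

I also notice that I'm comparing strains whose cells may hang together differently. Joined units counted as one give low numbers and inflated amounts per unit. This mutant does form chains in YPD broth at 30°C and 37°C. For a cell count, I'd grow both strains on Winge agar at 30°C for 24 hours, restreak for 14 hours, and harvest into PBS, since the defect hasn't been evident there.

That error needs a count to act on, though, and I'm only asking whether a gene is present. Attached cells have the same genotype as free ones. I'll grow both overnight in YPD, extract and run the PCR.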